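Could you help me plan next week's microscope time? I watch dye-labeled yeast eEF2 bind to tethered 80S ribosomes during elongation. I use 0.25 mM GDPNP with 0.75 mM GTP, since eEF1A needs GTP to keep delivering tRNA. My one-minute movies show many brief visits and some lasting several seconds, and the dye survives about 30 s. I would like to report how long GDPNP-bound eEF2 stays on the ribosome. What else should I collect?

Collect other nucleotide ratios first, because your lifetime may depend on your mixture. Bacterial EF-G appears to escape stalls by swapping GDPNP for GTP while still on the ribosome. Recapturing analog restarts the wait, so analog-rich mixtures can lengthen stalls severalfold. That mechanism is inferred from kinetics, and eEF2 needs its own test.

Run GDPNP:GTP at 1:9, 1:3 and 3:1, always totaling 1 mM, plus GTP alone. Record for several minutes, and dim the laser until the dye lasts about ten times your longest lifetime. Otherwise, correct with 1/τ = 1/τobserved − 1/τbleach. Your present illumination would make a 30 s stall look like 15 s.

Fit two exponentials to each condition by maximum likelihood, censoring truncated visits. Give every mixture its own slow lifetime and slow fraction.

If only the fraction climbs, the data fit departure with analog still bound, and you can report one lifetime. If the lifetime climbs too, and long visits have no dark gaps suggesting protein replacement, exchange is supported. Report each lifetime with its ratio.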